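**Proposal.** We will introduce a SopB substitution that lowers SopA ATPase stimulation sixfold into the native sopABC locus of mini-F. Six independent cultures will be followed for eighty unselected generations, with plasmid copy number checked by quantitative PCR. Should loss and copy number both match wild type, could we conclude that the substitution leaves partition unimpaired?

**Review.** Extra plasmid copies could mimic good partition, but your PCR covers that.

My concern is inferring an intact process from one successful endpoint, which may be reached with much activity missing. Dendritic cells that have lost some antigen-display molecules can still excite T cells normally, probably because abundant test peptide saturates the response.

Your endpoint is retention, and your forgiving condition is expression beside the centromere. For reasons still unknown, that layout hides deficits of this size, even with a constitutive promoter. You would show tolerance, yet claim unimpaired function.

Please also supply the whole operon from a compatible low-copy vector to a sopC plasmid lacking partition and killing genes. Adjust expression for full wild-type stabilization, include empty vector, and select only for the supply plasmid. Such a mutant may then show several hundred times the wild-type loss. Report that as sensitized performance, beside the natural rate.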